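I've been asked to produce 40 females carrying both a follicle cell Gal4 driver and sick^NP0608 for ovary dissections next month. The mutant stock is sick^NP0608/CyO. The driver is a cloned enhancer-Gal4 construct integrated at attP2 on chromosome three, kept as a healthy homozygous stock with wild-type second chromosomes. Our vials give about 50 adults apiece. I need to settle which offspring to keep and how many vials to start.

Before doing arithmetic, I want to know whether these females will have a working copy of *sickie*. An enhancer-trap driver can disrupt the gene it lands in. That happens with 109-30-Gal4, which is inserted in *sick* and fails to complement the lethal sick^NP0608. Crossing those two over CyO gives about zero straight-winged adults where one would predict a third.

My driver, though, is at attP2 on the third chromosome, and *sick* is on the second. The driver parent supplies a wild-type second chromosome, so every offspring gets an intact copy. The insertion site is already known, which leaves no reason for mapping or a separate complementation test. Ordinary ratios apply.

Only one parent carries CyO, so there are no CyO homozygotes to lose. Half the offspring will receive sick^NP0608 and have straight wings, and half will receive CyO. All will inherit one copy of the driver.

The average number of vials is 2N/(Af), where N is the number of females wanted, A is adults per vial and f is the usable fraction. With N = 40, A = 50 and f = 1/2, I get 3.2. Four vials should give about 50 suitable females, and a fifth will cover a poor culture.

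My steps are as follows.

1. I will collect virgins from the driver stock and cross them to sick^NP0608/CyO males in five vials at 25°C.
2. I will cross more driver virgins to our background strain alongside them, so the controls carry the same driver.
3. I will remove the parents after three or four days to prevent crowding and keep the generations apart.
4. From about day ten, I will collect straight-winged daughters from both crosses.
5. I will give age-matched females fresh yeast for two days and then dissect them.

I can start collecting virgins tomorrow.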